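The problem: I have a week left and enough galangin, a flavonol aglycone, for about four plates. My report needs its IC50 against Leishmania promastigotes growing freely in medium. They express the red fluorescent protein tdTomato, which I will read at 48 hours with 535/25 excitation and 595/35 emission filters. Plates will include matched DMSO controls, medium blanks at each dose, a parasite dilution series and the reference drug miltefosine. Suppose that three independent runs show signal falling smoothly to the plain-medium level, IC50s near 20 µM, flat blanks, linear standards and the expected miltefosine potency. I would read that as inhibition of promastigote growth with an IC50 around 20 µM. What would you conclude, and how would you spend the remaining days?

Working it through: Less red light should mean fewer parasites, but I want to see whether galangin could produce this curve some other way.

Flavonols can fluoresce, so the compound might contribute signal. My blanks are flat at every dose, though. Binding inside cells could brighten it in a way that blanks miss, but that would add light, and my signal falls all the way to plain medium.

Could it be absorbing the light instead? Flat blanks would not fully exclude that. However, I know galangin absorbs mainly in the ultraviolet, with its long-wavelength band near 360 nm, while my excitation window begins above 520 nm. Even the shifts caused by ionization or metal binding should leave little absorbance there, far too little to erase the signal at these concentrations.

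Direct interference with the reporter also looks unlikely. Flavonoids can reduce viability dyes and inhibit reporter enzymes, but tdTomato needs no substrate, and its chromophore is sheltered inside a protein barrel. Galangin might lower expression per cell somewhat, yet abolishing the signal from a stable protein while the parasites keep multiplying normally would take a remarkably selective effect. Nothing here points to one.

Then there is solubility, since this is a hydrophobic aglycone. Serious precipitation would tend to give erratic wells or a plateau above background, and I have smooth, complete curves in three independent runs. Matched DMSO accounts for the solvent, the dilution series shows that signal tracks parasite number, and miltefosine shows that the assay responds normally. These are free promastigotes, so there is no host cell whose death could mimic activity.

I am therefore confident in the straightforward reading, and I see no remaining doubt that deserves the four plates. Galangin inhibits promastigote growth with a 48-hour IC50 of about 20 µM under these conditions, which makes no claim about killing or about amastigotes. I will spend the week fitting the three runs, reporting their mean and spread, and writing the report.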